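Feeding acid and base into opposite sides of a well is supposed to move floating droplets by switching a surfactant on and off. But the liquid circulates even without surfactant production, possibly because the feeds differ in density. Only droplet clustering needs the surfactant. Supplying something can be an intervention in itself.

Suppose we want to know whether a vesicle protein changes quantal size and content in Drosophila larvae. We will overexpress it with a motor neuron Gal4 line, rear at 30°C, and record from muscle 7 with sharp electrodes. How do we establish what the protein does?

Again we cannot add the agent without its supply system, and removing both together would merge their effects. Think of Gal4 as the pumped solutions and the protein as the surfactant. We might publish the driver's phenotype under the protein's name.

Muscle drivers at 30°C can, inexplicably, reduce quantal size by 35–40% and increase quantal content by roughly half. For neuronal drivers, that is only grounds for checking.

So raise driver heterozygotes beside wild type and your experimental larvae. Measure any offset, then judge the protein against the driver, since demanding a difference from both controls can discard real hits. Finally, heat can undermine compensation when receptors are impaired, so revisit release phenotypes at 25°C, confirming that the protein is still overexpressed.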